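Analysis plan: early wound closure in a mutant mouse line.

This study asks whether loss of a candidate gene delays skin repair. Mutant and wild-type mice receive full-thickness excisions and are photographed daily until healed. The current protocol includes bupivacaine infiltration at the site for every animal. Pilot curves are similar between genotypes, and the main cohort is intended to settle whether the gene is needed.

The main cohort will add saline arms, because enlarging the pilot would preserve any bias from bupivacaine. The drug can delay closure for days and abolish a genotype difference despite identical dosing. Evidence for this is narrow and inconsistent across laboratories, so we will test it directly.

1. Mice of each genotype will be randomised concurrently to bupivacaine or saline. All will receive the same alternative analgesia, chosen with veterinary staff, recognising that it too may influence healing.
2. With f(t) defined as area on day t divided by area on day 0, each mouse's outcome will be the sum of [f(t) + f(t+1)]/2 for t = 0 to 4. Closure day will be secondary, since it can conceal both effects.
3. We will estimate (mutant − wild type) under saline minus (mutant − wild type) under bupivacaine, with a confidence interval. Pilot variance will determine group sizes for this contrast.
4. Delayed wild-type closure together with a reduced genotype gap under bupivacaine will indicate masking.

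Until saline results are available, we will describe the gene's role as unresolved.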